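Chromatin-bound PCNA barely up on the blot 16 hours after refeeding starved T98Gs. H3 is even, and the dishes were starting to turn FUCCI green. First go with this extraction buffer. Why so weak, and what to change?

Most likely you harvested a little early. T98Gs typically enter S phase around 14 to 20 hours after refeeding, so dishes just turning green contain mostly G1 cells plus early S cells that have loaded little PCNA. Try 0, 16, 20 and 24 hours, with an asynchronous dish as a positive control. Give parallel coverslips 10 µM EdU for the last 20 minutes to see how many cells are replicating. Choose your harvest from those, since green marks APC/C-Cdh1 inactivation, which after starvation can precede detectable replication by roughly an hour, though T98Gs may differ.

The new buffer is the next suspect. Even H3 confirms loading, but histones survive extractions that lose PCNA. A good starting point is CSK (10 mM PIPES pH 6.8, 100 mM NaCl, 300 mM sucrose, 3 mM MgCl2) with 0.2% Triton X-100 and protease inhibitors. Extract fresh cells for 5 to 10 minutes on ice, spin at about 1,500 g for 5 minutes and wash once. Keep nucleases and sonication for the final pellet.

If the starved lane already has a substantial band, you may instead be under-extracting, with leftover soluble PCNA hiding the increase. Tubulin or GAPDH in the pellet would support that. Use 0.5% Triton, at least ten pellet volumes of buffer and a second wash.

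The quickest check, before repeating the time course, is to fractionate starved and asynchronous cells and run equal cell equivalents of supernatant and pellet. A strong pellet band only in the cycling cells clears the buffer and points to timing. Weak bands in both pellets, despite good soluble PCNA, suggest stripping. Strong bands in both mean carryover or poor arrest. If more than about 10% of starved cells take up EdU, rinse off the serum more thoroughly and starve for 72 hours in 0.1% serum.

Should the blot stay marginal, pre-extract coverslips, fix in cold methanol and stain for PCNA. Scoring individual nuclei reveals loading that a population average dilutes away.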